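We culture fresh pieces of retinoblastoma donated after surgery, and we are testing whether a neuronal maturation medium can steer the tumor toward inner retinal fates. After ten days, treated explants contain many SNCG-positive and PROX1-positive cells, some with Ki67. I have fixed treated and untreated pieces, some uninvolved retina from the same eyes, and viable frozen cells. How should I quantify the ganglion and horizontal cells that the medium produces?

First establish whether those cells still belong to the cone lineage. Human retinoblastoma cells resemble cone precursors and can express SNCG and PROX1 without becoming inner retinal neurons, so unchanged tumor could pass as successful differentiation. Adding ELAVL3 or ONECUT1 would not settle it, because the tumor can transcribe those as well.

The essential change is to put a cone marker on every section you count, alongside a nuclear dye, Ki67 and one lineage marker. Use SNCG or RBPMS for the ganglion series and PROX1 or LHX1 for the horizontal series. Cone staining on a neighboring slide cannot classify the cell in front of you.

Let your uninvolved retina guide the choice. If RXRγ removes normal ganglion cells there, try CRX or OTX2, and make sure it labels untreated tumor.

Collect z-stacks and trace cytoplasmic staining to its own nucleus. Record lineage-positive, cone-negative cells as candidate neurons and double-positive cells as cone-like, with Ki67 scored in both. For each antibody and condition, calculate two ratios.

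Contamination = double-positive cells / all lineage-positive cells.

Cycling fraction = Ki67-positive candidates / all candidates.

Favor antibodies with little contamination. Compare candidates per explant too, since a medium that merely slows tumor growth can raise the percentage of neurons already trapped inside. Wherever retinal layers survive, note position and be wary of supposed ganglion cells among photoreceptors. Follow up cycling candidates with a VSX2 panel, as progenitors can also express PROX1.

If you can, sequence the frozen cells individually, remove doublets and name clusters from many genes. Should staining suggest more neurons than sequencing does, look for SNCG and PROX1 in the proliferating cone cluster.

Support for this overlap in patient tumors comes from transcripts, and the exclusion scheme has not been benchmarked. Your untreated pieces will show how common it is at the protein level.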